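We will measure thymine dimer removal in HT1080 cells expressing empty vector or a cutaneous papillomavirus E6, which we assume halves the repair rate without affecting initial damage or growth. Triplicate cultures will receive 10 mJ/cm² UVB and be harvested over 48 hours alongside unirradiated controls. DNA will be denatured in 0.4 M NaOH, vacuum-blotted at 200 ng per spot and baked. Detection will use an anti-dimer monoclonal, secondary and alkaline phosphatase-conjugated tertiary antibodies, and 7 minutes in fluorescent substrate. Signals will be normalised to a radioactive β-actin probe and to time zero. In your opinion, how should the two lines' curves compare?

Let's follow a dimer through the handling. Alkali can destroy some photoproducts, particularly the 6-4 family, but cyclobutane dimers tolerate both NaOH and baking. Denaturation exposes them to the antibody, and the actin probe corrects for DNA retained on the membrane.

Could we saturate something? A 200 ng spot is well within normal membrane capacity, and this modest dose leaves very roughly one dimer per tens of kilobases, so antibodies should not be crowded. Three antibody layers amplify strongly, but seven minutes of development is short. Erasing a twofold rate difference would require a nearly flat response, which seems unlikely. A dilution series of time-zero DNA would confirm our working range.

We also have to consider replication, which lowers dimers per unit DNA without removing any, and which actin cannot correct. With equal growth, however, both curves are diluted by the same factor, preserving their order.

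So we expect both to start at 100% and fall, with E6 declining more slowly and separating clearly by 24 to 48 hours. As a rough illustration, if repair alone leaves 25% in vector cells, it leaves 50% with E6. Growth will lower both values, making the apparent rate difference somewhat less than twofold.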